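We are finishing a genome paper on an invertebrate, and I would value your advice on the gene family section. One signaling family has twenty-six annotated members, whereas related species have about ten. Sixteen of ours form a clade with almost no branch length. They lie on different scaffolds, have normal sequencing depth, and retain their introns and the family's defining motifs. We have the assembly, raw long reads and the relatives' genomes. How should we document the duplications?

Start by establishing how far the repeated sequence extends around those sixteen genes, and how many times that whole unit occurs. They could be a single passenger gene in a large DNA virus that has integrated many times. Your quality checks cannot tell, because viral copies really exist in the genome and can retain introns and motifs.

Compare the loci with known repeats and endogenous viruses, and align their flanks. If they share neighboring genes, gather BLASTN matches and extend a consensus to its termini, ideally supported by three loci throughout. It may span hundreds of kilobases. Annotate it, using profile searches for viral polymerase, capsid and envelope proteins.

Map it back with a cutoff drawn from the identity distribution. Copy number is total nonoverlapping matched length divided by consensus length, and should roughly equal half the element-host junction count. Compare that with sixteen, then verify each gene's position individually.

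List virus-borne members separately, leave doubtful fragments unresolved, and screen the relatives likewise. Your expansion could vanish entirely, although the frequency of this problem is unknown. Assess copies in ordinary host sequence for allelism and duplication as usual.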